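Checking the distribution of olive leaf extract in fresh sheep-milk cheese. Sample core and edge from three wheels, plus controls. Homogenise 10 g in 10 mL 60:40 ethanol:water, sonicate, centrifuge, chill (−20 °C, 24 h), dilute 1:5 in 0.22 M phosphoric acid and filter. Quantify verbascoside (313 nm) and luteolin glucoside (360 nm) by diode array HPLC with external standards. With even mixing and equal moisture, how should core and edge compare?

With even mixing and equal moisture, core and edge should contain the same amounts of verbascoside and luteolin glucoside per gram, within sampling and analytical scatter.

Compounds from the cheese could upset that reading if they eluted with the targets and absorbed enough to distort the peaks. However, proteins, peptides and aromatic amino acids absorb mainly below 300 nm and contribute little at 313 nm and almost nothing at 360 nm. Ethanol, chilling, acidification and filtration also remove much of the protein and fat. Riboflavin does absorb at 360 nm, but it is a minor component with a distinct diode array spectrum, and the controls would reveal any cheese peak at either retention time. To create a false gradient, the background would also have to differ between core and edge, which is unlikely in a fresh cheese with no ripened rind.

The expectation of equal concentrations holds. The edge-to-core ratio should be close to 1 for both compounds, with no consistent direction across the three wheels.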